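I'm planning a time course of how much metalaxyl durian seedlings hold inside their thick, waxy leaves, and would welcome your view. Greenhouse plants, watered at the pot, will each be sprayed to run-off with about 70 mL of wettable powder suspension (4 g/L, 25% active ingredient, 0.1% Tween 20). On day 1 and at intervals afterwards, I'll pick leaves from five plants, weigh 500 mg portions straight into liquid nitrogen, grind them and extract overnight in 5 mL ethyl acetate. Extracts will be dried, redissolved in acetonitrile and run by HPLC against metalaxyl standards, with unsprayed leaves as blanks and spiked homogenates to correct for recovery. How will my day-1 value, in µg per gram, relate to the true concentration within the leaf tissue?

Your spray contains 1 mg/mL metalaxyl. If leaves retain roughly 0.1–0.5 mL per gram at run-off, that deposits about 100–500 µg/g, initially all on the outside. Metalaxyl is systemic and some will enter, helped by the Tween, but a thick cuticle slows uptake from a dried powder deposit. A substantial share is likely to remain after one day, and watering at the pot washes none off.

Because the leaves go straight into liquid nitrogen, ethyl acetate will extract that deposit together with the absorbed compound. Neither unsprayed blanks nor spiked homogenates can distinguish the two. Later decline will also mix surface loss with changes inside the leaf.

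Wash intact leaves with dilute detergent and water, blot, then weigh and freeze them. Analyse the washes separately, and check the procedure on leaves whose spray has only just dried. Excluding wax-bound residue needs an additional brief, validated solvent dip.

As planned, your day-1 value will measure total leaf residue and overestimate the internal concentration, possibly severalfold.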